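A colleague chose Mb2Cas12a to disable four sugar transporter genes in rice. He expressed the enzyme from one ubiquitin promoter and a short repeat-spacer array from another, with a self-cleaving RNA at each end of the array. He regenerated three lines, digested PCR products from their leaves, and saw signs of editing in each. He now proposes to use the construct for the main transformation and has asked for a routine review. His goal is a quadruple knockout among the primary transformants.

The usual approach is to express a compact array strongly and let Cas12a separate the guides, but in stably transformed rice this can leave most plants with at least one intact allele. Terminal ribozymes and a dedicated promoter do not ensure otherwise. Three lines can reveal a dead construct, but they cannot distinguish a mediocre one from an excellent one.

The most valuable change is to rebuild the guide cassette. He should clone each crRNA with a hammerhead ribozyme before it and an HDV ribozyme after it, then link the four units by Golden Gate assembly. He should keep both ubiquitin promoters, because the best editing depends on having individual ribozymes and a separate Pol II cassette together. This arrangement also works with Mb2Cas12a. Moving the whole guide transcript under one U6 promoter would be a poor substitute. If vector size forces a compromise, he can put the nuclease and an array ending in an extra direct repeat on one transcript, accepting fewer full knockouts.

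The reason for these differences is unknown, and laboratories have not all seen the same pattern. The ranking rests mainly on LbCas12a, few guide sets and rice callus grown at 32 °C. He should therefore check it with his enzyme and incubator settings, running the old and new constructs with the same spacers and at least 30 independent lines apiece.

For each line, he should call all four loci as wild type, monoallelic, biallelic or chimeric, and back up the digests with amplicon sequencing. The better construct is the one with the larger fraction f of lines biallelic throughout. Later batches need at least ln(0.05)/ln(1-f) lines for a 95% chance of including such a plant. If f were 0.2, that would mean 14 lines.

Should he add targets, he should expect lower rates, and if one locus lags, he should question its spacer before its position.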